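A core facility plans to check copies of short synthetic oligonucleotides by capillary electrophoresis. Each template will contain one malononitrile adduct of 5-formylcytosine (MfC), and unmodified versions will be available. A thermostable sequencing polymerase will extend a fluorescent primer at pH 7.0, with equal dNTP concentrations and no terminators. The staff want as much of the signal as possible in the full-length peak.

**1. Should the staff expect only full-length product?**

No. At this pH, Thermo Sequenase incorporates both A and G across from MfC and pauses when it incorporates A. Strands that stop there appear as shorter peaks in a capillary, just as they form shorter bands on a gel. Other sequencing polymerases may behave similarly.

**2. MfC is known for reading as T, so why not supply more dATP?**

Extra dATP promotes the very insertion that holds the enzyme up. The useful shift is towards G, with 37.5 µM dATP, 150 µM dGTP, 75 µM dCTP and 75 µM dTTP. With Thermo Sequenase, this gives cleaner read-through, although some stalled product persists.

**3. How should the facility choose a mix for its own enzyme?**

It should copy the modified and unmodified templates with both the G-rich mix and 75 µM of each dNTP. Peaks near the adduct position that occur only with the modified template represent the stall. The staff should divide their area by the full-length peak area and adopt the G-rich mix if that ratio falls.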